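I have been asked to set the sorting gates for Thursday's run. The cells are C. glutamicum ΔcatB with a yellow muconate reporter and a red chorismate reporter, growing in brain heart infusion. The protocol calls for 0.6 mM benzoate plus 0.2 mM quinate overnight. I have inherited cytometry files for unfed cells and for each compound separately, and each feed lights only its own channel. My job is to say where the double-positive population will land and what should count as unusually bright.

The natural first move is to take yellow from the benzoate file and red from the quinate file, and draw a gate where they meet. But neither file shows what quinate does to a cell that is busy metabolizing benzoate. It has no route to muconate here, yet it could alter uptake, regulation or physiology. In this background it does amplify the benzoate response, and about 0.1 mM is enough, so our small dose is no protection. I should expect more yellow than the files suggest, and my imagined gate would collect ordinary cells as hits.

I will first titrate both compounds in the actual sorting strain, because two sensors together can have narrower ranges. I want unsaturated signals and healthy growth, which probably keeps benzoate under 1 mM.

Then comes the part I cannot skip. I will split three independent cultures into unfed, benzoate, quinate and double-fed tubes, and record both channels. Using mean yellow per cell, I will work out E = (F_both − F_quinate)/(F_benzoate − F_unfed). If E exceeds 1 by more than the cultures disagree, I have enhancement, and I will follow it down a quinate dilution series. Either way, Thursday's gates come from the double-fed tubes.

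For later sorts I want cleaner channels. I will run those four tubes with the muconate sensor alone, expecting the boost to remain. Then I will run them in a qsuB deletion, expecting it to vanish. QsuB sends quinate carbon to protocatechuate and thus into the β-ketoadipate pathway, which benzoate also feeds. Both calibrations will need redoing, as the mutant responds more strongly to quinate in the chorismate channel.

I cannot borrow a correction factor, since support for all this is only fluorescence from one host and precursor pair in rich medium. I will also book HPLC time before anyone labels the bright cells high producers.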